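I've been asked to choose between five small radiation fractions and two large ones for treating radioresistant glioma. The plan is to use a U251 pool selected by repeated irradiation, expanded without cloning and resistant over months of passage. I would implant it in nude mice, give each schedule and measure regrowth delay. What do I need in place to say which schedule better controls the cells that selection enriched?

Above all, I need to measure the enriched cells' share of the implanted suspension and of the tumors it makes. That takes a heritable marker, so I'll look for a ploidy or copy-number difference from the original U251 and score it with mouse cells excluded.

Lasting resistance in flasks won't answer this. A selected pool can hold its trait while harboring many cells genetically like the parent line, and those can build almost the whole tumor. Invasion-selected breast cancer cells do this, and my glioma pool might. I could end up choosing a schedule for cells that were gone before the first fraction.

If the enriched cells drop out, perhaps they just engraft badly. I needn't settle that, since regrowth tells me nothing about the response of absent cells, whatever removed them.

I'll add mice to harvest at the size when treatment would start, and score the regrown tumors too. If the enriched cells are scarce at the start, I'll try purifying them, rechecking resistance and implanting them alone. The schedule comparison waits until I have tumors made largely of those cells.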